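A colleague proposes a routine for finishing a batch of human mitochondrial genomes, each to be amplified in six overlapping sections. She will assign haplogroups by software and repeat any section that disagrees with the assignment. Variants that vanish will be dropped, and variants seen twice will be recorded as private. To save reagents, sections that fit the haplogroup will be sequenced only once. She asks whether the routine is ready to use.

The routine handles the usual case, in which the disagreeing section is wrong and a repeat corrects it. Its weakness is the rule about variants seen twice. That section can be the only one amplified from the intended sample, while the five that set the haplogroup came from other DNA. Its variants will then recur, and she will approve a genome that mostly belongs to someone else. The frequency of this outcome has not been pinned down, so she can't dismiss it as negligible.

The essential repair costs one more reaction per suspect genome. She should choose a segment among the agreeing sections that tells the two candidate lineages apart, and sequence it anew from stock DNA. Her repeat of the disagreeing section should also start from stock, cover its full length and overlaps, and include a blank. Before either, she should examine the existing overlap reads for clashing lineage markers, which point to separate templates.

I would approve the routine with those additions and one firm rule: whenever new reads contradict the agreeing sections, she resequences the entire genome before assigning its haplogroup.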